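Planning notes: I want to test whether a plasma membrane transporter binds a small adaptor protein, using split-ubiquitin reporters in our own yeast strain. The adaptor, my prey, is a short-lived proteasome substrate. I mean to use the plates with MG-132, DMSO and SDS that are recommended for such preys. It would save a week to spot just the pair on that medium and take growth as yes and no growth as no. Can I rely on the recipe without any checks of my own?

I cannot, because what is known is narrower than what I would be assuming. In NMY51, Tco89 with Rts3 gives a signal on that mixture and none on ordinary plates. Protection of Rts3 is the probable reason, but stabilization of the bait or the released transcription factor could also raise the signal. I have a different prey and a different strain, so the recipe is my starting point and I have to test it here.

First, I will copy it exactly, with 75 µM MG-132, 0.5% DMSO and 0.003% SDS in both the selective and growth-control SD agar. The gain belongs to the combination, so I will not drop the detergent for convenience.

Second, I will pour matching plain plates and plates with only DMSO and SDS.

Third, I will spot equal amounts of the test pair, a positive control and the bait with a negative control prey on every type of plate. I will score after three days at 30°C, using the growth-control plates to see whether the cells tolerate the additions.

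Fourth, I will immunoblot bait and prey from each condition. This is the step I most need, because a blank plate cannot tell me whether the treatment protected my adaptor at all.

I should settle the interpretation now. If only the pair on the full mixture gains a signal and the adaptor level rises, that supports masking by degradation, without excluding other drug effects. If DMSO and SDS alone bring up a signal, I will look to those additives. If the negative control grows under selection, I am seeing background. If the adaptor level stays flat, growth suggests another drug effect, and no growth tells me nothing about binding.

I will spend the extra week and run all three media with the blot.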